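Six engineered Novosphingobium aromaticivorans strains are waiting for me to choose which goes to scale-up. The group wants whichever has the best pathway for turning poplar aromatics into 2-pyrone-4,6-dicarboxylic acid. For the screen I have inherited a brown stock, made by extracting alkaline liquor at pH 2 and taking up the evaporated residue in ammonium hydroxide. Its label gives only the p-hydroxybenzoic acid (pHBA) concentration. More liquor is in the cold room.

My ranking will depend on a number missing from that label: ammonium per pHBA. Stocks made this way can approach four to one, apparently because other extracted acids also needed neutralizing. Just 25 mM pHBA would then bring roughly 100 mM ammonium, where inhibition starts, and I might mistake tolerance for a better pathway.

I'll measure the ratio first. If it is far above one, I'll extract fresh liquor with ethyl acetate at pH 5.5, back-extract with plain water, concentrate, neutralize and remeasure. Organic inhibitors may contribute too, so every strain gets a pure-pHBA control.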